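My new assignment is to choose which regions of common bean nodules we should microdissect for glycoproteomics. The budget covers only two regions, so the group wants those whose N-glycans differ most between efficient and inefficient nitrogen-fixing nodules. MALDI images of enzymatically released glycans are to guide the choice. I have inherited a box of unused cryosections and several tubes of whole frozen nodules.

My ranking will only be as good as the maps. Those cryosections could come out blank, perhaps through glycoprotein loss or poor enzyme access, and I would then be spending the budget on noise. I will start from the whole nodules instead.

They need 10% formalin for 24 hours, a rinse, ethanol dehydration, xylene and paraffin embedding. I will put 7 µm sections of both types on the same conductive slide, then bake, dewax and rehydrate them. Retrieval takes 30 minutes of steaming in citraconic buffer at roughly pH 3. I must dry the slide immediately afterward, since the water exchange used for PNGase F would undo the low pH that PNGase H+ needs. Enzyme spraying, two humid hours at 37°C, CHCA and imaging at 50 µm follow.

The case for fixation is narrow, and other groups have had mixed results. I will check a pilot for xylosylated and core-fucosylated glycans, with no signal in cracks. Only then will I rank regions, reserving some frozen nodules for dissection.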